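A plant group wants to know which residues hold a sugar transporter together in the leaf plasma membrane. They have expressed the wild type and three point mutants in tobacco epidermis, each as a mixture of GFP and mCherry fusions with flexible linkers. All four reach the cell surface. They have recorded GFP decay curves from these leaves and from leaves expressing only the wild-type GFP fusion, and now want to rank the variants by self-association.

Start from how a decay arises. An excited donor on variant v relaxes at rate 1/τD(v). A nearby acceptor adds a transfer rate k, giving

1/τDA(v) = 1/τD(v) + k.

FRET efficiency is the share of excitations transferred:

E(v) = kτDA(v) = 1 − τDA(v)/τD(v).

For mixed donor populations, the last expression holds with amplitude-weighted lifetimes.

Substituting the wild-type baseline instead yields

E(apparent) = 1 − [1 − E(v)] × τD(v)/τD(WT).

Thus a baseline about a tenth longer erases an efficiency of about 10%, while a shorter one inflates it. Shifts this large can accompany a single substitution far from a flexibly linked tag, despite normal targeting and function. Their cause and frequency are unknown, so the ratio has to be measured.

In each session, express every transporter variant both as GFP alone and with its matching mCherry fusion. Image the plasma membrane with identical settings, compare the four baselines, and calculate each efficiency from its own pair. Rank the variants at similar, low expression against a non-interacting membrane control, since crowding also contributes to k.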